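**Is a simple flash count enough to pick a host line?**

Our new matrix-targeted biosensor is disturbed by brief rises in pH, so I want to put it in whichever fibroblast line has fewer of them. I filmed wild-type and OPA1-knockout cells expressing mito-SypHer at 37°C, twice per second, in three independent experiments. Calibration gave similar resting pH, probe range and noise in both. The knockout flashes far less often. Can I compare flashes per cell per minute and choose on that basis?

**Top answer**

Yes, that is the right measure for your choice. Flash counting causes trouble when it is used to infer how often mitochondria depolarize. A flash is the pH response to a voltage drop, and a knockout can lose the response while the drops persist. Answering that question takes simultaneous TMRM imaging, with events detected in TMRM.

Your sensor is disturbed by the pH rises themselves, which SypHer measures directly. A depolarization without a pH rise does not belong in your count, and your calibration indicates that you can see rises equally well in both lines.

Apply the same noise-based threshold to both, count each synchronously flashing region once, and divide by recording time for each cell. Include cells that never flash, and compare the lines using the independent experiments as replicates. Describe the result as the frequency of detectable matrix alkalinizations.

Other labs report mixed results on flashes after OPA1 loss, so check that the difference appears in each of your experiments. If it does, choose the knockout.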